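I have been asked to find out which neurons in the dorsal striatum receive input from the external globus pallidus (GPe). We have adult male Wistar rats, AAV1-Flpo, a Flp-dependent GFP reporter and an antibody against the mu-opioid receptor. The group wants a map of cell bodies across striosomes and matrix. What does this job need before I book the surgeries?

The two directions of this circuit predict different maps. GPe boutons are roughly fivefold denser in matrix, whereas FluoroGold from GPe labels both compartments equally. My instinct is to reject AAV1 because of the huge return projection, but in male rats it labels matrix almost exclusively, probably by crossing synapses forward.

I'll inject GPe at 7 × 10^12 vg/mL, add the striatal reporter a week later, and wait over two weeks. Then I'll outline striosomes with our antibody and count equal areas of striosome and neighboring matrix.

Since labs get different results, I need my own check, though this one hasn't been tested against others. Separate rats will get an anterograde tracer or 5% FluoroGold at the same coordinates, with at least four days' survival for FluoroGold. Controls will get no Flpo, just the dependent reporter and a red constitutive reporter in the same capsid.

Selective retrograde uptake could pass too, so my wording will be "putative recipients." If cells follow the boutons without reporter leak or regional bias, I'll proceed. Otherwise I'll switch techniques.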